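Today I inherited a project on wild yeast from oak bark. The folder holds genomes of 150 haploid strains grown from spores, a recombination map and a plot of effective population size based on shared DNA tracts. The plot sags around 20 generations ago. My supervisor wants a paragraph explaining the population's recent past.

Could some spores be siblings? Tracts under 1.5 generations old can partly explain such an IBDNe sag, even if perfectly detected. Demanding longer tracts would keep them and worsen my older estimates.

Findings vary by lab, and yeast needs its own check. I will simulate a matching smooth history and delete those tracts, expecting much of any sag to lift. Lacking real tract ages, I can only thin strains at several shared-genome fractions down to 0.25, testing that unvalidated workaround in simulation for inflated recent sizes. My paragraph will claim no bottleneck without corroboration.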